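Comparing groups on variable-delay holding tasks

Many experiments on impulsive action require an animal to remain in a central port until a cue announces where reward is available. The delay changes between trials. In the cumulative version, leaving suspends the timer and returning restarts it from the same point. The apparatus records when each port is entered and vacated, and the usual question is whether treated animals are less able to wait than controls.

Two behaviors deserve equal standing in the answer. False alarms are reward-port entries before the cue. Premature initiations are early withdrawals followed by a rapid return, with no reward-port visit. Being less effortful, initiations occur about two to seven times as often and can expose group differences that false alarms leave undetected. A null result for false alarms therefore applies only to completed responses.

Derive both from the timestamps, setting flicker and disengagement thresholds blind to group and preferably against video. For each animal, divide all qualifying events by the number of trials, excluding correction trials throughout. Plot these rates against scheduled delay and examine predefined short and long holds separately, since effects often concentrate in long ones.

The statistical model should cover group, hold length, their interaction, sex, repeated measures and, for prenatal treatments, litter. Review extreme individuals, trial completion and mean reaction times, then present both outcomes.

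Support is limited to unpenalized, cumulative holds, and hyperactivity remains a possible contributor unless assessed independently. Tasks without a required hold, including the standard five-choice task, cannot measure initiations.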